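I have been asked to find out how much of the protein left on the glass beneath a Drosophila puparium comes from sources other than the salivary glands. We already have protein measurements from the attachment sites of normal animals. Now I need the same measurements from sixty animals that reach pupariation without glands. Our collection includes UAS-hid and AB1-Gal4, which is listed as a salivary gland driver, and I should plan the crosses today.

My samples exist only if the larvae live, so the choice of driver matters most. AB1-Gal4 is convenient, but with UAS-hid I should expect no surviving larvae. The same goes for C147, T155 and 34B. They probably also express in some vital tissue, although that is inferred from the deaths. Setting up extra bottles is unlikely to help.

I will order a GawB-derived hsp70-Gal4 and never heat-shock it. It is constitutively active in the glands through all three instars, possibly because of a cryptic enhancer in the vector, and it allows glandless animals to pupariate.

First I will verify the construct, because other heat-shock drivers may behave differently. A third-chromosome insertion is known to work. Next I will cross it to UAS-nuclear-GFP and check that only the glands glow in each instar at my rearing temperature. Then I can cross it to a stock carrying both UAS-hid and UAS-nuclear-GFP.

Everything stays at 25°C from egg laying to pupariation, and below 30°C even during handling, since heat stress could switch on hid throughout the body. The glands are thought to lubricate food, so I will make fresh paste from roughly equal parts dry yeast and water and keep it moist.

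Before sampling, I need to see living hid larvae with no detectable glands, alongside reporter-only controls with obvious ones. Green nuclei elsewhere would mean unwanted induction.

Survival rates are not established, so I will measure the fraction p of hatchlings that pupariate in a pilot. I then need at least 60/p hatchlings, using the lower confidence limit for p.

I will also watch for developmental delay and check when the glands disappear, since neither is known. My write-up should acknowledge that survival cannot exclude damage to dispensable tissues.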